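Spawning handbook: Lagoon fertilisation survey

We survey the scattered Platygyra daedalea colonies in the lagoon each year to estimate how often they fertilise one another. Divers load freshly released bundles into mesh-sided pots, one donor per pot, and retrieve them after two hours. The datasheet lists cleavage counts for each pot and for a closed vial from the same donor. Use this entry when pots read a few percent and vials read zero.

Whole bundles bring the donor's sperm into the pot, so every embryo could be selfed despite blank vials. Only genotypes establish the source.

1. Biopsy donors and gravid neighbours, and log spawning times to identify plausible fathers.
2. Hold washed, sperm-free eggs to detect parthenogenesis.
3. Record cleavage stages in all treatments at three and six hours, because selfing may start late. Evidence for this is limited, so check each donor.
4. Isolate embryos by four cells, before they fragment easily, and rear for about 36 hours.
5. Genotype larvae and adults at several hundred filtered SNPs. Run CERVUS and COLONY, validated on known crosses, allowing for errors and unsampled fathers. Include the mother as a candidate father so that selfing can be assigned.
6. Verify that selfed larvae have only maternal alleles and about half her heterozygosity, since clones retain nearly all.
7. Report total fertilisation multiplied by the outcrossed fraction. With none among n larvae, that fraction's 95% upper limit is roughly 3/n, optimistic with few mothers. Without genotypes, report an upper bound that could all be selfing.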